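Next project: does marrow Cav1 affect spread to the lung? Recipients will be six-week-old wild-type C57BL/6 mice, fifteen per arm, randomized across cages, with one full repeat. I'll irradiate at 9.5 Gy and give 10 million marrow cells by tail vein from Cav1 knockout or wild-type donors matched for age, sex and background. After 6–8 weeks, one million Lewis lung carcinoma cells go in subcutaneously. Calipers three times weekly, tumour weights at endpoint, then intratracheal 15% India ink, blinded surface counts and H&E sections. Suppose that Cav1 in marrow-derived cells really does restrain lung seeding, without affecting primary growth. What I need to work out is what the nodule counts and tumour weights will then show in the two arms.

The comparison depends on both kinds of marrow rebuilding the blood by the time the tumour goes in. Could the knockout marrow lag enough to change metastasis on its own? That would take a severe engraftment defect. Ten million cells is roughly twenty or more times the dose needed to rescue an irradiated mouse, Cav1 knockouts are viable and make all the major blood lineages, and 6–8 weeks is ample for donor monocytes and neutrophils to fill the circulation. Uneven recovery is therefore an unlikely explanation for a difference here. Both arms also share the irradiation and have wild-type lung endothelium and stroma.

Under the supposition, the primary tumours grow at the same rate, so the lungs in both arms face a similar supply of tumour cells for a similar time. Where the marrow-derived cells lack Cav1, more of those arriving cells will establish colonies. These will appear as white nodules against the ink-blackened lung. Counts from subcutaneous Lewis lung tumours scatter widely, so individual mice will probably overlap between arms, and the premise does not fix the size of the shift.

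Recipients of knockout marrow should have more lung surface nodules on average than recipients of wild-type marrow, with more metastatic foci on H&E and the same direction of effect in the repeat. Caliper growth curves and endpoint tumour weights should be similar in the two arms.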